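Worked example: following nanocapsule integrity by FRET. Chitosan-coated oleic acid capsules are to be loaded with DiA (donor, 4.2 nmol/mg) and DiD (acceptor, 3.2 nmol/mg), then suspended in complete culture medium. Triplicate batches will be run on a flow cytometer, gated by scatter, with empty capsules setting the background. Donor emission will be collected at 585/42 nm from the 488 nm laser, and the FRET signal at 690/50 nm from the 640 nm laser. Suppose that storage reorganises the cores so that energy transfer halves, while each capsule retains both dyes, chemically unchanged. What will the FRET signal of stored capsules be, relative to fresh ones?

I'll start by tracing which light produces each signal. Energy transfer means that I excite DiA and see emission from DiD. The 488 nm laser excites DiA, so the 585/42 nm channel reports donor fluorescence as intended. But the channel labelled FRET uses the 640 nm laser, which DiA essentially does not absorb and DiD absorbs strongly. That channel therefore measures directly excited DiD.

What would I see with no transfer at all? A capsule containing only DiD would be just as bright there, and subtracting empty capsules would not reveal the problem. Could transfer driven by the blue laser still contribute? On a usual cytometer, the lasers strike at separate points and their signals are assigned separately, while the fluorescence lasts only nanoseconds, so I expect essentially none.

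I might also worry that 488 nm light excites DiD directly and imitates transfer. DiD absorbs only weakly there, and this acceptor channel isn't read from that laser anyway, so it cannot affect the stated result. It would be a small correction in a proper FRET channel.

Could reorganisation change DiD's own brightness? Clustering could alter self-quenching, but that would be a separate effect which nothing here specifies, and it would have no reason to track the halving of transfer. Each capsule still holds the same amount of intact acceptor.

I therefore expect the stored capsules to give about the same "FRET" signal as fresh ones, a ratio near 1, falsely suggesting unchanged cores. The real change would appear as brighter donor emission at 585/42 nm. To measure transfer, I would collect roughly 690/50 nm emission from the 488 nm laser, correct for donor spillover and direct acceptor excitation with DiA-only and DiD-only capsules, and keep the 640 nm channel to normalise for acceptor content. That corrected signal should fall by about half.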